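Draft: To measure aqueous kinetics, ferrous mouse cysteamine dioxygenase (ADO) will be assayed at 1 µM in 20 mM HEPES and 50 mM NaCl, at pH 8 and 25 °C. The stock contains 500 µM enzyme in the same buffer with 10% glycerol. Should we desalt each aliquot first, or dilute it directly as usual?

Comments: A stabiliser follows the enzyme into the assay, and such helpers can affect the outcome when concentrated. The sugar that protects wall-free fungal cells, for instance, can determine whether DNA transfer succeeds, for unexplained reasons.

Glycerol at 55% raises this enzyme's kcat/KM for cysteamine about sevenfold, probably by improving how substrate binds the iron. That requires abundance, though, and low percentages do little. Your 500-fold dilution leaves only 0.02%, so desalting gains nothing.

1. Equilibrate the buffer with air at 25 °C.
2. Add 2 µL of stock directly per 1 mL reaction.
3. Start with fresh cysteamine, and report the initial rates as aqueous values.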